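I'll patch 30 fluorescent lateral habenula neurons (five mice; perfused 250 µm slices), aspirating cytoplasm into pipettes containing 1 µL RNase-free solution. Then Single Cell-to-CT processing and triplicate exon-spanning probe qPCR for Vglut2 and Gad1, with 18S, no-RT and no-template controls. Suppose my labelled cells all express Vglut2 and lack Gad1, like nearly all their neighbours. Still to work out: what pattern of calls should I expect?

Your pipette passes through tissue on its way to each cell, so it could collect some stray RNA. Consider what that RNA would be, though. The neighbours mostly express Vglut2 and lack Gad1, so carryover would usually reinforce a call that is already correct. A false Gad1 call needs enough transcript from a rare local cell or from inhibitory axons, which carry little mRNA. With a perfused slice and positive pressure on approach, that should be uncommon. Exon-spanning probe assays also make genomic or nonspecific signals unlikely, and your no-RT and no-template controls check for these and for reagent contamination. A few mock harvests beside cells would measure slice background if you want to show that each Vglut2 signal came from the patched neuron.

The more likely error is a missed transcript. Aspiration recovers only part of the cytoplasm, and reverse transcription loses more. Because 18S is vastly more abundant than any mRNA, a poor harvest can pass that control and still miss Vglut2. Triplicates share the same harvest, so they cannot rescue it. However, Vglut2 is well expressed in these neurons, and the kit's preamplification lets you detect a small number of cDNA copies. Dropout should therefore affect a minority, mainly samples with late 18S Ct values.

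Expect most usable cells to be Vglut2-positive and Gad1-negative, as a rough estimate 24 to 29 of 30 if harvesting goes well. The remainder should be negative for both, with zero or perhaps one weak Gad1 call. Set an 18S cutoff beforehand, treat double negatives as probable dropouts rather than another cell type, and include some brain RNA to show that the Gad1 assay works. That pattern would support a glutamatergic identity for your labelled cells.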